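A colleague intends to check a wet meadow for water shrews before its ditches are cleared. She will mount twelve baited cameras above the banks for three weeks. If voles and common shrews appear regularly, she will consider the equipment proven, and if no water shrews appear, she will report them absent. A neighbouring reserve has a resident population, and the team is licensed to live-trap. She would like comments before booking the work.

The weak step is treating voles and common shrews as proof that the survey works. Their pictures show that the cameras operate, but supply no detection rate for water shrews. In Queensland grassland, overhead flash cameras that record other small mammals well can confirm Julia Creek dunnarts at something like a tenth of the box-trap rate. Findings are uneven across labs, so she should anticipate a possible shortfall in her shrew and measure it.

At the neighbouring reserve, she should swap between live traps and cameras every few nights, keeping the bait the same age. For each device, p is the number of independent water shrew detections divided by working trap-nights. Pictures can count as separate events after a ten-minute gap, and doubtful shrews should be scored once as the target and once as something else.

Her planned 252 camera-nights give a detection chance of 1 − (1 − p)^252, which may be generous if the meadow holds fewer animals. I recommend doing the reserve work first, then booking the better device for long enough to make that chance high.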